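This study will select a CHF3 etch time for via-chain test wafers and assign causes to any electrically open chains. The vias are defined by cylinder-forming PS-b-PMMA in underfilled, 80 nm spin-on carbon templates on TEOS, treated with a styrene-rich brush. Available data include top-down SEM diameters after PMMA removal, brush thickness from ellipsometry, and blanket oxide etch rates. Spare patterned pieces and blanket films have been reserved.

First, we will measure the polymer beneath developed holes by cross-sectional TEM. This brush can leave TEOS PMMA-wetting while making the carbon PS-wetting. PMMA then spreads across the floor, and its partner blocks form a PS plug, potentially tens of nanometers thick, below the cylinder. Treating every SEM opening as clear would lead us to blame the oxide etch for vias blocked by polymer.

Second, we will check the cause on brushed and unbrushed blanket pieces of each material, annealed with lamellar PS-b-PMMA at 1.25 periods. Holes indicate PMMA wetting and islands indicate PS wetting, provided the bare oxide reference shows holes.

Third, we will fix the directional oxygen breakthrough at the residue thickness divided by the in-hole rate, plus overetch, and verify the remaining mask height. We will remeasure for every template size and fill level, since one thickness may not apply to all.

Only then will we vary the CHF3 time. Oxide openings and diameters will be inspected after stripping, before any failure is attributed to metallization.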